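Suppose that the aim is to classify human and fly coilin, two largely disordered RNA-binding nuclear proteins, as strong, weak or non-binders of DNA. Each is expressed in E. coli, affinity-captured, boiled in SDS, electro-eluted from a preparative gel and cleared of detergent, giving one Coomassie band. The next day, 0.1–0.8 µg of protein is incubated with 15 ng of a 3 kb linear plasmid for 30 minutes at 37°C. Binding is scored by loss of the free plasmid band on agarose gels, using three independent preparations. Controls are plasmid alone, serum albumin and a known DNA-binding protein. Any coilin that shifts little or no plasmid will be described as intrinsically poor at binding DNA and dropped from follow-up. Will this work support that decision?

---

A missing shift only tells us about coilin if the protein was plentiful and free to bind. Quantity looks adequate: 15 ng of a 3 kb plasmid is about 8 fmol, while 0.1–0.8 µg of a roughly 60 kDa protein is 2–13 pmol. That gives us hundreds of molecules or more per plasmid, enough to reveal a strong binder.

Boiling in SDS unfolds proteins as well as separating them, but largely disordered coilin has relatively little structure to lose. Leftover detergent could coat its basic regions, though we already have a removal step. Neither is a strong reason to reject the preparation.

The expression host matters more, because E. coli also supplies abundant RNA, which an RNA-binding protein can carry through affinity capture. Boiling in SDS should dissociate those complexes, but it does not destroy the RNA. Fragments of many lengths run toward the same electrode as the protein, so some can occupy the excised slice, elute with coilin and rebind once the detergent is gone. Coomassie does not stain RNA, so we would still see one clean band.

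It would take very little. Just 2% RNA by mass in 0.8 µg of protein is 16 ng, matching all our plasmid, and adding more protein adds more competitor. Three preparations would reproduce the same contamination, and neither albumin nor the known DNA binder would expose it. If human and fly coilin carry different amounts, even their ranking could be wrong.

As it stands, then, the work cannot support calling either coilin intrinsically poor at binding DNA. Masking by bacterial RNA is far from certain, but plausible enough to undermine a negative. We should split each preparation into RNase-treated and mock-treated portions and assay both, including RNase with plasmid alone, since the enzyme can itself bind DNA. We should also confirm RNA removal with a sensitive nucleic acid stain. Only a coilin that still fails to shift plasmid should be dropped.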